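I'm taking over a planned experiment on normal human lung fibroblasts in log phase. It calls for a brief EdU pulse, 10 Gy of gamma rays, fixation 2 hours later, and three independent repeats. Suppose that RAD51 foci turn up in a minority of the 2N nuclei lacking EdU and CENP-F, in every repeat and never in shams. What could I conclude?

I'd be using a final snapshot to infer an earlier condition. That fails if members can enter a category after treatment, already marked by it. My positive minority could be the offspring of cells irradiated in G2 or mitosis, too late in the cycle to pick up EdU. Such cells probably do divide, even at this dose. They would appear in every repeat, and lack foci in shams, so I could be reproducibly wrong about G1 recruitment.

I could say only that the cells were in G1 when fixed. To say more, I need parallel sham and irradiated cultures prevented from dividing, with 50 ng/mL nocodazole from an hour before irradiation until fixation, alongside vehicle controls. Provided that S/G2 foci still form, losing the G1 signal would point to carry-over, keeping it would support recruitment in G1, and a partial fall would suggest both.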